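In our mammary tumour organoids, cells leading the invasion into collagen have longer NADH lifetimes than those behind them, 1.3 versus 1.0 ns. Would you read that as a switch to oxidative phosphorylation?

Not yet. A longer lifetime fits more oxidative metabolism, but leader cells differ in other ways that could give the same result. I'd consider three:

- Keratin could be lengthening the lifetime, since its fluorescence can pass for bound NADH and mammary leader cells are often rich in keratin 14. Excite near 740 nm and compare mitochondrial pixels only, though neither removes it completely. To check, reimage at 800 nm, where NADH is excited weakly, and stain for keratin 14 afterwards. Suspect keratin if the cells that stain most also keep more of their brightness at 800 nm.
- Collagen fluorescence can contaminate thin cells surrounded by matrix. Measure nearby cell-free gel, pull your masks in from the cell edges, and check that your filter blocks the second harmonic.
- Leaders may simply have better access to oxygen. Compare them with non-invading surface cells at the same imaging depth.

The most useful test is to image the same cells before and 20 to 30 minutes after rotenone plus antimycin, at about 1 to 2 µM each. If leaders shorten more and the gap closes, the difference probably depends on respiration. If the gap persists while followers respond, suspect background or bound NADPH, which shares NADH's spectrum.

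Use organoids from several independent preparations, pairing leaders and followers within each. Before calling it a switch, I'd also want supporting evidence, such as TMRM with oligomycin and FCCP controls, and a time lapse showing that the lifetime rises as cells take the lead, since cells that were already oxidative may simply become leaders.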